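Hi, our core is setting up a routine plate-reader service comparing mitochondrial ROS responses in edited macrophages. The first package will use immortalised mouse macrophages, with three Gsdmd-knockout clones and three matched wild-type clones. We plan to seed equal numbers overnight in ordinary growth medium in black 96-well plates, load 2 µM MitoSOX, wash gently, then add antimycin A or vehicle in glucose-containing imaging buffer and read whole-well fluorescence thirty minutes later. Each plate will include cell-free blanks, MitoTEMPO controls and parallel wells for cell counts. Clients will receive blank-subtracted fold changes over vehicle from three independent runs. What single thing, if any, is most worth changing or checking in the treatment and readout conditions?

For your fold changes to compare mitochondrial oxidant responses, both genotypes need to retain cells and dye similarly during treatment. The strongest reason they might not is gasdermin D itself. If antimycin triggered its cleavage, wild-type cells could form pores, lose dye or lyse, while oxidised probe reaching nuclear DNA could brighten. Knockouts would be protected, and a permeability difference would masquerade as a ROS difference.

That sequence needs an activating stimulus, however. Your cells are in ordinary growth medium without priming or an inflammasome agonist, and thirty minutes of antimycin alone is unlikely to cause appreciable pyroptosis. Glucose also lets these highly glycolytic cells maintain ATP while complex III is blocked. There is therefore little reason to add a caspase inhibitor or a routine lysis assay to this package.

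Antimycin can lower the membrane potential that drives MitoSOX uptake, but you load and wash before treating, so it cannot affect initial loading. Some redistribution may follow, although 2 µM and a short exposure limit the nuclear staining and mitochondrial toxicity associated with heavier loading. MitoSOX fluorescence is not uniquely specific for superoxide, but suppression by MitoTEMPO provides reasonable support for a service reporting comparative mitochondrial ROS responses.

Unequal overnight growth largely cancels when each clone is divided by its own vehicle wells, and your parallel counts will reveal large density differences. A vehicle signal barely above background would make that ratio unstable, but your existing blanks and vehicle wells will show this directly. Three clones per genotype and three independent runs also guard against mistaking one unusual clone or day for a genotype effect.

I see no treatment or readout condition that needs changing or an extra check. The risk of a gasdermin-dependent artefact is low in these unprimed, briefly treated cells, so go ahead as planned.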